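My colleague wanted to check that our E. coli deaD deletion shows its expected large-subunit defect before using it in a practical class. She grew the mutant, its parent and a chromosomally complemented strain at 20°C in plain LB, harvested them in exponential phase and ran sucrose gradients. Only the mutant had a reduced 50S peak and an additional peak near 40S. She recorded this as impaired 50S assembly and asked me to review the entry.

Profiles like this arise when large subunits are started faster than they are finished. The incomplete particles are lighter or less compact, so they accumulate behind the 50S peak. DeaD is an RNA helicase that assists this maturation, particularly in the cold.

That region of a gradient becomes ambiguous after prolonged antibiotic treatment. A wall-directed drug such as vancomycin can put material there over roughly one generation at 15°C, perhaps because cells lyse. In that setting, one needs evidence that the particle forms early, has a precursor's composition and can mature.

These cultures, however, were growing exponentially in plain LB. No drug was present to damage them, and the ordinary comparison among mutant, parent and complemented strain answers the question. The defect matches the gene's known function and disappears when the gene is restored.

I would accept her entry. She should normalize each trace to its total ribosomal area, record the 40S and 50S shares from independent cultures, and release the strain for the class. Antibiotic controls and a washout experiment are unnecessary.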